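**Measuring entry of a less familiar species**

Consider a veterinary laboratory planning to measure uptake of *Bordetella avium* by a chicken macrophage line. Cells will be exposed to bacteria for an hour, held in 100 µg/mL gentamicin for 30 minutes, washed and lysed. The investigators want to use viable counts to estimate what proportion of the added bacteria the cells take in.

An antibiotic schedule should be verified whenever it is shortened or moved to a new organism. The conventional 100 µg/mL is ordinarily applied for at least an hour. For the related *B. bronchiseptica* S798, unsystematic observations indicate that a complete kill in 30 minutes requires some ten times as much. Because only about 0.01% of that strain's inoculum is recovered from J774A.1 macrophages, very few external survivors are enough to distort the estimate. Neither number is known to hold for *B. avium* or chicken cells, so the dose must be measured.

Incubate the full inoculum in cell-free assay medium with 0, 0.1, 0.3 and 1 mg/mL gentamicin for the intended time. Wash, then plate enough to detect numbers well below the expected intracellular count. The untreated sample must grow.

In the infection itself, assay the medium for lactate dehydrogenase before lysis. Release should approximate that of uninfected cells, since permeable macrophages cannot shelter their bacteria.

Choose the lowest concentration that yields no colonies, even if it is the conventional one. If none qualifies, prolong the exposure and repeat both checks.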